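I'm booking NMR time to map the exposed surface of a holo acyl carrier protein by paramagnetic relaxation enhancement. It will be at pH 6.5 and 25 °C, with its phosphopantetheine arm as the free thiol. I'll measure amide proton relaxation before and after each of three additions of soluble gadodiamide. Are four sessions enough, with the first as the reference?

With any reference, I ask whether it's the same molecule as the sample, because attached groups can create or obstruct contacts. Merely moving a tag changes how strongly two bacterial shell proteins appear to associate. On an arm like yours, substituting ATSL for the spin label MTSL can give two long-lived states, probably docked, and double key peaks. People using MTSL should therefore reduce that sample with ascorbate for their reference.

But that problem needs cargo on the arm. Your paramagnet is dissolved in the buffer, and the arm remains chemically identical throughout.

Book the four sessions. Keep the acquisition settings constant, subtract the initial rates from each later set, and fit the increases against gadodiamide concentration.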